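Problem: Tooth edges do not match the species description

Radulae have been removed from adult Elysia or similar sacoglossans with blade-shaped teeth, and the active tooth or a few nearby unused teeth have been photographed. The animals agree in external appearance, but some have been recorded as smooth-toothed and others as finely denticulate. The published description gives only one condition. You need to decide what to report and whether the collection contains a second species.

**Possible cause.** The difference between animals may really be a difference between the teeth you happened to inspect. One radula can contain both kinds, and they need not follow tooth age. Denticles can be present well down the descending limb while the active tooth is smooth. Four neighbouring teeth are only a quarter of a sixteen-tooth radula, and light optics further favour a reading of smooth.

**Remedy.**

1. Orient each radula sideways to expose the cutting edges of both limbs. On an overview image, number the teeth in both directions from the active tooth.
2. Take scanning electron close-ups from base to tip of all fully formed, accessible teeth. Cover the ascending limb, the active tooth and the whole descending limb. This is the decisive step, so do not stop at a run of matching teeth or skip the old ones.
3. Record position, damage and state for each tooth. Accept smooth only after tilting the stage. Mark concealed, dirty or broken edges as unscorable.
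4. Give the denticulate count over the scorable count for each limb of each animal. One clearly denticulate tooth establishes that the animal makes denticles.
5. Where both kinds occur, write "smooth or finely denticulate within one radula" and figure each with its position. Use "smooth" only when both limbs lack denticles, stating coverage and resolution.

**Interpretation.** A character that varies inside an individual cannot alone justify a second species. Compare tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA. A published "smooth" based on one tooth or light microscopy is unconfirmed.

**Limits.** Evidence on mixed radulae is sparse, and their frequency and cause are unknown. Check several adults. Wear is supported if unused teeth are consistently denticulate and used ones smooth, but it cannot explain smooth, fully formed unused teeth. Report a scattered pattern without assigning a cause.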